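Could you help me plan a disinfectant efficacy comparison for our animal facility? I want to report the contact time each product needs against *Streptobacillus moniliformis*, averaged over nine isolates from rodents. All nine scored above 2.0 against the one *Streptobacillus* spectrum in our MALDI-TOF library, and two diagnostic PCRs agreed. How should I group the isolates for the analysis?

Treat them as *Streptobacillus* sp. for now, or your average may mix species. With no competing library entry, a close sister can pass 2.0 although distant relatives fail, and shared primer sites can make both PCRs positive.

First sequence nearly complete 16S and build a *groEL*–*recA*–*gyrB* tree with type strains and confirmed isolates. Pool only those inside the *S. moniliformis* cluster, settling doubts by average nucleotide identity (boundary 95–96%). Reports of this error are few and mixed, so compare the sequence identifications with your original calls.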